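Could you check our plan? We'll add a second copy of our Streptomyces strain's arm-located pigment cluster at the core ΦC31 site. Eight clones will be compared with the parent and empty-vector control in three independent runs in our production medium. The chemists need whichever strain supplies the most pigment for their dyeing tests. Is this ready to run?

The usual worry is picking a lucky flask, but your three independent runs address that.

Your insertion does alter number and location together, and bundled changes mislead when one is singled out for credit. An enzyme fed to beetle larvae, for instance, can get catalytic credit for a benefit that is probably partly nutritional. Likewise, one relocated cluster can rival two copies. Labs' results vary, so anyone claiming a dosage effect should check a strain carrying only the relocated copy.

You, however, are choosing a supplier of pigment. Position may well contribute, but the best producer is the same strain whatever explains its yield. Run the comparison as planned, and give the chemists the most consistently productive one.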